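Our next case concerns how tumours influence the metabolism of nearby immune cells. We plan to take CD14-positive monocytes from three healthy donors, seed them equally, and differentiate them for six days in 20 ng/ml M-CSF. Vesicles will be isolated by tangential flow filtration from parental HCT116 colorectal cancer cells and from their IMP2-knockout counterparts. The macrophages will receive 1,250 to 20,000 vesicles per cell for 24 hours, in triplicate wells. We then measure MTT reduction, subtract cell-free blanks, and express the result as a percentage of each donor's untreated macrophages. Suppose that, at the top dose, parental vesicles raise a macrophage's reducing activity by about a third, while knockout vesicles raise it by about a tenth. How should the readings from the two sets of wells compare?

Let's write the signal as cell number times reducing activity per cell, and ask whether anything besides activity changes. Could the vesicles alter cell number? We seeded equally, and six-day M-CSF macrophages divide little over 24 hours. To erase the gap, parental wells would need about 17% fewer cells than knockout wells, and we have no particular reason to expect that. A nuclear count in parallel wells would confirm it.

Could the vesicles reduce MTT themselves? Taking them as roughly 100 nm across, 20,000 occupy about 10 femtolitres, against a few thousand for a macrophage. That is under one percent of the cell's volume, far too little to plausibly supply a third of its signal. We also need absorbance to stay in the linear range, but a one-third rise is modest for ordinary seeding densities and incubation times.

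So we expect the readings to follow the per-cell activity. At the top dose, parental wells should read about 133% of each donor's untreated macrophages and knockout wells about 110%. That puts parental wells roughly 23 percentage points, or 1.2-fold, higher, with both sets probably approaching 100% at lower doses. We would report this as greater MTT-reducing activity, without assigning it to a particular metabolic pathway.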